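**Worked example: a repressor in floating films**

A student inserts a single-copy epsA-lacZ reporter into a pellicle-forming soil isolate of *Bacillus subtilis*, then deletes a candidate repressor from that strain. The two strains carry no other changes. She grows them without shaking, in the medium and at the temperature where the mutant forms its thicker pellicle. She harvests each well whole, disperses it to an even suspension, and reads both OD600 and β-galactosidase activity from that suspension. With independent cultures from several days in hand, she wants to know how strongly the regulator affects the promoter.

Divide the mutant's activity by the parent's and report that ratio as the regulator's effect. First calculate each culture's activity as Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). Take the difference between the strains' mean log activities, and back-transform it and its confidence limits. Give the absolute difference in Miller units as well.

A comparison like this needs more work when both strains have had a polysaccharide gene removed to make them easier to pipette. That deletion can interact with the regulator mutation and produce apparent repression that is nearly absent from matrix-producing cells. The effect size must then come from an intact pair, with the deficient pair serving as a test of interaction.

Here, the reporter and the regulator deletion are the only changes, so the matrix genes are already intact. The cultures also grew under the conditions of the phenotype, and biomass was read from the evenly dispersed material that was assayed. No additional strains are needed, and the student can use her ratio as it stands.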